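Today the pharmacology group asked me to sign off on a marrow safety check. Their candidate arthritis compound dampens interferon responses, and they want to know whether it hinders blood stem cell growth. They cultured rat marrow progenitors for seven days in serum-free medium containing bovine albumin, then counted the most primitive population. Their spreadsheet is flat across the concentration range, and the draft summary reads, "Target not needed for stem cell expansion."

Flat counts arise when a target is unnecessary, but also when the culture covers for its loss. In albumin media, cells differentiate and secrete inflammatory cytokines, which could stand in for basal interferon signaling. Extra compound might never expose that. Before signing, I'll request matched vehicle and compound cultures in their medium and in low-inflammation polyvinyl alcohol medium without albumin. A greater proportional drop in primitive cell numbers there would undermine their summary. I'm extrapolating from mice, so I must first check that untreated rat cells grow in it and that cytokines really are lower.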